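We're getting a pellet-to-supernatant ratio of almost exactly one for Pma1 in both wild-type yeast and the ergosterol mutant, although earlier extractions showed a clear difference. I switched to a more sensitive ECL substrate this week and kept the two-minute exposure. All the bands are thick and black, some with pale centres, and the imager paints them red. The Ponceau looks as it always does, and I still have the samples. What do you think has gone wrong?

Your blot is saturated. The red marks pixels at the camera's limit, so different amounts of Pma1 all read about the same and the ratio collapses to one. The pale centres are where concentrated HRP has burned through the substrate. With the Ponceau unchanged, there is no reason to suspect the extraction, but discard these numbers.

I would try the following, in order:

- Wash the existing membrane in TBST for 10 to 15 minutes, add your old substrate, and take a series of exposures from about one second upwards. Use the longest with no red pixels. If the difference comes back, that confirms the diagnosis.
- If the centres are still hollow, rerun the samples, since shortening the exposure cannot correct substrate depletion. Your old substrate and conditions are the safest choice, and I'd use a fresh blot for the final numbers anyway.
- If you have to use the new substrate, load about five to ten times less and dilute the secondary to around 1:50,000 to 1:100,000. Pma1 is so abundant that it rarely needs the extra sensitivity.

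On the rerun, load equal cell equivalents of pellet and supernatant, with both strains on one membrane. Include a four-point twofold dilution series of your strongest sample, and only quantify bands in the range where halving the load halves the signal. If that range is too narrow to cover both fractions, a fluorescent secondary is a good alternative, provided your imager supports it.

When you thaw the samples, warm them in sample buffer at 37 °C for 10 to 15 minutes rather than boiling, because Pma1 aggregates at high temperatures.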